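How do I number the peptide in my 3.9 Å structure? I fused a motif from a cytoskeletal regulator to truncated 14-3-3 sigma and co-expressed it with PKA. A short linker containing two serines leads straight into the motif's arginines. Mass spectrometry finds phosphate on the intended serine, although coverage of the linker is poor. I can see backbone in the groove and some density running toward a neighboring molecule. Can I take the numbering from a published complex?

First count the residues that fit along that connecting density, from the donor subunit's conserved C-terminal tryptophan to the phosphorylated residue, checking symmetry mates too. If the path is continuous but too short for your intended site, suspect a linker serine. PKA can apparently modify one with arginines downstream, letting it bind backwards, so borrowed numbering could be wrong. Your spectrum shows modification, which does not prove binding. Give each reachable serine the same refinement in both directions, then compare omit maps. Nobody knows how common this is, so check by making those linker serines glycines.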